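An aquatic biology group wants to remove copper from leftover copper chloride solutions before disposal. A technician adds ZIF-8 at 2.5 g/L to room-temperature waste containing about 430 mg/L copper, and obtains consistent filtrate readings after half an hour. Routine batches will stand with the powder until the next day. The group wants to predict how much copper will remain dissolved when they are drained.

**1. Can the technician treat the half-hour concentration as the worst case?**

No. A sorbent that changes structure in solution can return metal to the liquid. Copper uptake on ZIF-8 can slip by around 20–25% from its half-hour level, even with ample powder and consistent repeats. If early removal was nearly complete, that loss could more than double the dissolved copper.

**2. How should the next-day concentration be found?**

Reports of this rebound vary among laboratories, so test the actual waste. Promptly filter samples at closely spaced times from 5 to 120 minutes, then at 6 and 24 hours. Plot the concentrations, looking for an upturn greater than replicate variation. Use the level where several successive late samples agree within error. Uptake is then q = (C₀ − Cₜ)V/m, using the starting and plateau concentrations, liquid volume and mass of powder added.

**3. What would show that the sorbent had transformed?**

Its diffraction pattern would show a different phase after exposure. Weighing and digesting the recovered solid also lets the technician check where the copper and zinc ended up.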